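A collection step can exclude one distinctive part of its target. Hard centrifugation of mouse brain extracts removes much of the amyloid signal from strains with loose plaques, probably by pelleting plaque fragments. A strain that ranks highest after a moderate spin can then rank lowest.

Likewise, harvesting only the gel dome from a pheochromocytoma culture misses the organoids that these adrenal tumour cells form after migrating out of it. In each case, something scarce in the harvest may be plentiful in what was left.

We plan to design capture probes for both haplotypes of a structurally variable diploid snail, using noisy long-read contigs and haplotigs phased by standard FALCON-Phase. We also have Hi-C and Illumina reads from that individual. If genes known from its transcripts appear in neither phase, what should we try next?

Examine the leftovers before buying more sequencing. Unaligned haplotig ends are our pellet, or the floor around our dome, and genes there would get no probes. FALCON-Phase clips haplotigs to their aligned span, potentially losing tens of megabases.

1. Search the input haplotigs for the genes. If they are there, suspect processing.
2. Edit placement to run each placed haplotig from zero to its full length, and rephase. Account for unplaced haplotigs separately.
3. Compare Merqury results for the input and the combined phases. Missing heterozygous k-mers should scarcely rise.
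4. Choose haplotype-specific probes by aligning unzip-style haplotigs to the phased primaries.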